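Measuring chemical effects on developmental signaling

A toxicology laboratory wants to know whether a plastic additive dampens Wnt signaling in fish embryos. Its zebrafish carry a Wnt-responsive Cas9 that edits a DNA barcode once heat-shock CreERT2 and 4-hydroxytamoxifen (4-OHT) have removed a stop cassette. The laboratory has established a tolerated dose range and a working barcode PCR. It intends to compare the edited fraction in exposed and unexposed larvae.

A decrease is hard to detect unless control larvae are well edited. One shock may edit only about a fifth of barcodes, and three distant shocks do little more, probably because CreERT2 is made only briefly each time. Frequent pulses in continuous drug can edit most barcodes without evident extra deaths.

Embryos receive 35 minutes at 37°C at 8 hours post-fertilization and spend the night in 10 µM 4-OHT at 28.5°C. At 24 hours, each enters a PCR tube containing 100 µl of the same solution. A thermocycler with lid heating disabled delivers 16 cycles of 37°C for 25 minutes and 28.5°C for 45, with the solution changed after the fourth. At about 48 hours, embryos get four further hours of 4-OHT in dishes and are washed. The additive must be present throughout, since brief inhibition may leave editing unchanged.

Deletions grow larger under this regimen, so short amplicons must be retained and unmappable reads reported. The schedule has had little validation, and each laboratory should first check editing and six-day survival against once-shocked siblings.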